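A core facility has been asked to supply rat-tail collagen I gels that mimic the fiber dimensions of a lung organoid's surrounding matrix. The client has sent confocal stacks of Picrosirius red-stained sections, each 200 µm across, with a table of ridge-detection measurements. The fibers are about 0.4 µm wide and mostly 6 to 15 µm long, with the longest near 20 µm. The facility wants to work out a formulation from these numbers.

Cast ordinary collagen at 37 °C, with no additive to enlarge its fibers. This choice follows from how the measurements and the gel each arise.

Begin with the images. Staining marks collagen, the microscope blurs each fiber slightly, and ridge detection reports the width and length of the resulting line. Blur makes thin objects look wider, so an apparent width of 0.4 µm cannot conceal a micrometer-thick bundle. Image borders can shorten long fibers, but traces ending within 20 µm in a 200 µm field are seldom limited by the border. A look through neighboring planes will confirm that they are not simply leaving focus. The table therefore describes a fine mesh.

Next consider assembly. Neutralized, warmed collagen forms a fine network unaided, resembling tissue with fibers below 0.5 µm in width and up to about 20 µm in length. A mismatch arises when the target has bundles above a micrometer wide and many tens of micrometers long. In that case, even gelation at 4 °C tends to fall short, and one crowds the collagen with 8 kDa polyethylene glycol at 100% fractional volume occupancy. Native lung could require this. The organoid's measured fibers, however, already lie in the uncrowded range, leaving no gap to close.

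The procedure is therefore the usual one.

1. Keep acid-dissolved collagen on ice and adjust it to pH 7.5 and 2.25 mg/mL.
2. Add one volume of PBS, giving 2.25 / 2, or about 1.1 mg/mL.
3. Dispense it and leave it for an hour at 37 °C.
4. Cover the gels with PBS and collect confocal reflectance images at the client's field and pixel sizes.
5. Apply the client's ridge analysis and compare both width and length distributions.

Accept the formulation if the distributions agree within optical resolution. Stiffness, density and alignment need their own measurements if the client also wants those matched.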